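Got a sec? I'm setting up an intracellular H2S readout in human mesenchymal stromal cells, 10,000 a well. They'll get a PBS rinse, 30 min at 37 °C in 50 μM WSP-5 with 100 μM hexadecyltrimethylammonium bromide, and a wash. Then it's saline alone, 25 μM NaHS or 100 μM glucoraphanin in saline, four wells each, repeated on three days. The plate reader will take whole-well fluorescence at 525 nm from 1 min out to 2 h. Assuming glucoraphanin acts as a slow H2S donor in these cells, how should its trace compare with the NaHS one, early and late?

I'll start with what the probe records. WSP-5 reacts irreversibly with H2S to release a fluorophore, so the signal approximates accumulated capture, and its slope tracks current supply. NaHS delivers its sulfide at once, then loses it to evaporation and oxidation, but the fluorescence already made should remain.

I do wonder about probe escaping into the saline, since a whole-well reading can't locate the signal and the cationic surfactant can make membranes leaky. The wash removes the large extracellular pool, though, and all wells get the same loading. To reverse the early ordering, escaped probe would have to make glucoraphanin look faster than ready-made sulfide, which is implausible. H2S crosses membranes readily, so probe on either side should see much the same time course. Leakage could alter amplitudes and weaken the word intracellular, and I'd check that by reading the supernatant and looking at the cells in a spare well, but it shouldn't change the shapes.

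I also wonder whether NaHS could exhaust the retained probe. That would take most of the dye reacting, which is possible with so few cells. It would cap the late signal and prevent a comparison of total yields, while leaving the fast and slow onsets distinguishable.

So, after subtracting saline, I'd expect NaHS to be higher early, rising within minutes and flattening over roughly the first tens of minutes. Glucoraphanin should start near saline and climb gradually, probably still rising late and narrowing the gap. I wouldn't expect the NaHS trace to fall back as its sulfide disappears, or require the curves to cross. Glucoraphanin overtakes only if more of its sulfide is captured by 2 h, which a fourfold higher dose doesn't guarantee. A delayed, sustained rise is the signature I'd look for.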